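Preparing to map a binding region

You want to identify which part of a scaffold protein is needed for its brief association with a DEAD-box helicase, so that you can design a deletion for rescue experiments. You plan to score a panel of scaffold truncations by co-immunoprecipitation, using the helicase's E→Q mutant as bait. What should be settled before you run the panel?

**Possible trouble:** If the full-length scaffold is barely recovered, you cannot tell which deletions matter. An unvalidated E→Q bait can create that problem. The change holds Siwi on Vasa, whereas it leaves DDX43 with less Ago3 than wild type. Checking RNA binding won't warn you, as the DDX43 mutant clamps RNA in ATP.

**First step:** Pair full-length scaffold with wild-type helicase. Lyse in magnesium-free buffer containing 1 mM EDTA and no ATP, bind for one hour at 4°C, and give the beads three washes in that buffer. The gain from EDTA is documented for those two complexes in a single silkworm line, so measure it for yours.

**Parallel check:** From the same cells, prepare samples with 5 mM magnesium acetate and with magnesium plus ATP or AMP-PNP. Certain partners depend on nucleotide, and others leave when it is added. Match each sample with an IgG control.

**Decision:** The comparison identifies a useful buffer without explaining its effect. Run every truncation in the one giving most full-length scaffold above background per unit of recovered helicase.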